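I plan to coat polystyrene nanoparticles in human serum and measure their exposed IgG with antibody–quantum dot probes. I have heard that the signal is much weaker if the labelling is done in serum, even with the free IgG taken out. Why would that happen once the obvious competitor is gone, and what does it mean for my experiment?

Serum hinders binding while it is present. I should expect roughly 5–20% of the buffer signal in 50% serum, whereas exposure only before or after labelling changes little. Loosely associated proteins probably screen the epitopes, though serum might instead impair the probe.

So I need labelling in both buffer and IgG-depleted serum, read unwashed at equal particle concentration, with many particles per cytometer event. If my signal falls, I'll apply serum only before labelling to test for lost or covered epitopes, and only afterwards to test for optical interference or probe loss. If both match buffer, I'll report hindered binding.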